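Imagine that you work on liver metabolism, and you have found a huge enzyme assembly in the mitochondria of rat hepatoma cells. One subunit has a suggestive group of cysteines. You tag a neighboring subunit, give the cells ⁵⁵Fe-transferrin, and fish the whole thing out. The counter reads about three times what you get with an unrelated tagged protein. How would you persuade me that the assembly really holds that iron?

If you said "knock down ISCU2," be ready for your counts to go up, cluster or no cluster. Those cells think they are starving, so they flood their mitochondria with iron, and some can ride along on your beads. Take away the cysteine-bearing subunit instead, plus any other cluster holders. Show me unchanged lysate iron per milligram, blots of bait and partners, and bead counts per input heading toward background. Not every lab sees the ISCU2 problem, so try that knockdown on your control bait and count both lysate and beads.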